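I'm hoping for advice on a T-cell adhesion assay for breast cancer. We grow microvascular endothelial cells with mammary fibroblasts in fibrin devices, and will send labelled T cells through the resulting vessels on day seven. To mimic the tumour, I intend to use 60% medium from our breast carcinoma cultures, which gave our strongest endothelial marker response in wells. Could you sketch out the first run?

Come down to roughly 33%, introduced on day two. At 50% or above, stronger markers come with malformed vessels that your T cells may be unable to enter. Stop adding VEGF and FGF everywhere after day one, the timing that goes with this lower dose. In extra treated and control devices, continue both, because some groups obtain good unconditioned networks without stopping. This guidance has narrow support and may shift for breast cells, so try 25% as well. Commit to whichever combination gives abnormal-looking vessels that consistently pass dextran on assay day.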